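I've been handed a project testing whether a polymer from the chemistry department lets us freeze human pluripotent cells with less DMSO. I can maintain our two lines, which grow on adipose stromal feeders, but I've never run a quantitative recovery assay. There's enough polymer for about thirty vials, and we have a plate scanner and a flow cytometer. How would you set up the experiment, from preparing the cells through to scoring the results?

I'd compare five conditions across both lines and three independent freezes: 10% DMSO alone, then 5% and 2.5% each with and without polymer. Duplicate vials use 24 polymer vials, leaving six for a preliminary dose and toxicity test.

- Harvest healthy colonies, dissociate with Accutase, and deplete feeders on gelatin for 30 minutes. On your feeders, single cells can recover better than collagenase clumps.
- Freeze 500,000 cells per vial at 1°C/minute, then store in nitrogen for a week.
- Thaw, count live cells, and plate equal fractions of each vial at two dilutions on one feeder batch, with 10 µM Y-27632 overnight. Added bFGF can suppress recovery on these feeders, so first thaw polymer-free vials with and without it, then use the better medium throughout.
- Scan alkaline phosphatase stained colonies on a fixed day, around seven to twelve, and check TRA-1-60 by flow in parallel wells, excluding feeders with CD73.

Score colonies per cell frozen, since immediate viability misses delayed death, and treat each freeze as one replicate.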